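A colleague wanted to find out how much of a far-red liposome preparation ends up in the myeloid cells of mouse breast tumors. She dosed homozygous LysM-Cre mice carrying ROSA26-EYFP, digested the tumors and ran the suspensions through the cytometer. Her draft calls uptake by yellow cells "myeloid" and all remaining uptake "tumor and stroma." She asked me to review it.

Your "tumor and stroma" gate probably contains many myeloid cells. Even with homozygous Cre, tumor labeling can fall far below that in healthy blood or spleen. Expect to miss roughly four in five neutrophils and half the monocytes, macrophages and CD11b+ dendritic cells, although lung neutrophils label better and alveolar macrophages almost fully. These estimates come from a single model, and other labs' findings vary, so check yours. Identify each population by surface markers, measure its EYFP-positive share against a Cre-negative tumor-bearing control, and assign liposome uptake using the marker gates.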